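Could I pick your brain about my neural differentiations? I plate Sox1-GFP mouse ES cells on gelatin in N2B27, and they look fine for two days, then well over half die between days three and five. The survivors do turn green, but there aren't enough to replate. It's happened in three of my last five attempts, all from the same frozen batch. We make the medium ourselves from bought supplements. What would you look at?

My best bet is plating density. Some death around days three to five is normal in this protocol, but sparse cultures crash, and small counting errors can explain why only some runs fail. Try 0.5, 1, 1.5 and 2.5 × 10⁴ viable cells per cm² side by side, changing the medium gently every day or two, and daily once it yellows. Too dense a culture also dies, and differentiates less well.

Next I'd suspect the medium, particularly if the failures share a B27 lot or an older bottle. Use freshly thawed supplement aliquots, keep complete medium cold and dark for no more than two weeks, and check that the 0.1 mM 2-mercaptoethanol went in. Running your density series in both your medium and a borrowed or commercial batch will separate these two causes in a week.

If cells lift in sheets and the floaters exclude trypan blue, the problem is attachment. Switch to laminin at about 10 µg/ml, which is also a good fallback for poor survival generally.

The frozen batch is less likely, since it has worked twice, but the state of the starting culture matters. Give cells two or three passages after thawing and start from undifferentiated cultures about 70% confluent. If every condition fails, test for mycoplasma and thaw a different batch.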